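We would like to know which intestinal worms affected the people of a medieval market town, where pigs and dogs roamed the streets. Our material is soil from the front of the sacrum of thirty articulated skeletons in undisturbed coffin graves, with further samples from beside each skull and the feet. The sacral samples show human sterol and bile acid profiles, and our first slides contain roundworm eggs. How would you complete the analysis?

Compare each sacral egg count with the skull and foot samples from the same grave. Eggs concentrated where the bowel decayed point to that person's gut contents, whereas similar counts throughout suggest contaminated grave soil.

The town's dogs would matter if you had loose coprolites from streets or yards. Those can show human lipids and still be possibly canine, so they need a host DNA check. Your samples come from inside articulated human pelvises in undisturbed graves, which already identifies the host. You can proceed with ordinary microscopy.

1. Weigh equal dry subsamples from the sacrum, skull and feet, using clean tools for each.
2. Disaggregate them in 0.5% trisodium phosphate.
3. Wash each through stacked microsieves, keeping the fraction between about 20 and 160 micrometres. Clean the sieves thoroughly between samples.
4. Concentrate that fraction by centrifugation, mount it in glycerol and examine it at 400 times magnification.
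5. Identify eggs by shape, shell and dimensions. Divide the count by the mass of soil examined to obtain eggs per gram.
6. Score a person as positive when the pelvic concentration clearly exceeds that of the controls. Report graves with similar numbers in all positions as inconclusive.
7. For each worm, give the number of positive people out of those assessable, with a confidence interval. This probably understates infection among them, because eggs decay and light infections are easily missed.

Should capillariid eggs appear, allow that they may simply have passed through with food. If you later try parasite DNA, keep your egg identifications even when it is negative, since sequencing can miss worms that microscopy finds.

You can then report the positive burials as human infections, with the lipids as supporting evidence that you sampled gut contents.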